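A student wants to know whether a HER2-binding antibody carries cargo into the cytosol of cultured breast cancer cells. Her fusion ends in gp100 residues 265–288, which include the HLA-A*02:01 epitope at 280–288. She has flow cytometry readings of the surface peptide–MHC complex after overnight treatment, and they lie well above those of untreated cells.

Surface complexes arise from cytosolic processing, C, and direct loading outside, L, so signal above baseline equals C + L. Ending at 288 supplies a finished C-terminus, which can let L dominate. Any tail should eliminate L, but preserving C requires one the proteasome can remove, apparently seven residues or more. Therefore, add 13–16 native residues, ending at 301–304. Those lengths derive from one other epitope, so test several. Because cold suppresses C, choose the brightest construct after 18 hours at 37 °C that stays negative in a separate 3-hour incubation at 4 °C.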